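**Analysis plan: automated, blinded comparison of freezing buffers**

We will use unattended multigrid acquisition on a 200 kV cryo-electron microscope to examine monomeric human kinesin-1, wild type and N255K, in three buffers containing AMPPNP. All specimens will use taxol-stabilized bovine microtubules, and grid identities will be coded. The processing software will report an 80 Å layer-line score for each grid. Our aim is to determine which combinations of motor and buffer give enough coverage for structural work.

**Primary outcome.** Coverage will be judged from motor density outside the microtubule wall in summed images. The automated score will not be grounds for exclusion, because on any microscope it reflects both order and occupancy. N255K yields a weaker line than wild type while appearing comparably coated, most likely because its heads vary in position. Since that appearance has not been put into numbers or established for other mutants, we will assess every condition against controls.

**Procedure.**

1. Each buffer will also have a grid of bare microtubules. Dose, magnification, defocus range and ice thickness will be kept similar.
2. Visibly disrupted microtubules will be removed before the codes are broken.
3. The remaining segments will be aligned, and an identical number from each grid will be summed.
4. Sums will be displayed on a common scale and ranked for outer density. After decoding, each mutant sum will be compared with its wild-type and bare counterparts. Head mobility can lower this density too, so we will not convert it to an exact occupancy.
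5. Each motor will be centrifuged with and without microtubules in each buffer with AMPPNP. Binding requires that it pellet in the first case and remain in the supernatant in the second. This result applies to solution, as evaporation concentrates the buffer on grids.

**Decision rules.** A condition with low density and no co-sedimentation will be dropped. One with low density but confirmed binding will be frozen again. We will try diluting it about 5- to 10-fold into water while keeping AMPPNP at 2 mM, a remedy backed only by anecdote. Any condition with density close to wild type will be retained regardless of its score. Where that score is weak, we will proceed with a limited resolution target and examine head and lattice disorder.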